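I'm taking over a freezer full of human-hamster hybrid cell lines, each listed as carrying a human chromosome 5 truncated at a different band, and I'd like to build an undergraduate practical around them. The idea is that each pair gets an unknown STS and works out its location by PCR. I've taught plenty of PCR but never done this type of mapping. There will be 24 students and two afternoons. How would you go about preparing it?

I'd put most of the effort into validating a small panel beforehand, because hybrids can lose or rearrange human chromosomes in culture. The mapping itself is simple: an STS lies between the breakpoints of the shortest chromosome that retains it and the longest that lacks it.

- Start about two months ahead. Choose six lines with well-spaced breakpoints on one arm, check their records for other human chromosomes, and make one large DNA batch from each.
- Test those batches with markers of known position. The results should form a staircase, and any line that breaks the pattern should be dropped.
- Pick six unknowns giving 150 to 400 bp products at one annealing temperature, with no hamster band. Give each to two pairs for replication.
- Allow nine reactions per pair, covering six hybrids, human DNA, hamster DNA and water, with about 50 ng template. Reagents for 150 reactions will cover mistakes.
- Include a control amplicon of a different size that works on every hybrid, so failed PCRs aren't scored as deletions.

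Use the first afternoon for PCR setup and a paper mapping exercise, and the second for 2% gels, pooling results and checking positions in a genome browser. Keep your trial gel images for anyone whose reactions fail.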